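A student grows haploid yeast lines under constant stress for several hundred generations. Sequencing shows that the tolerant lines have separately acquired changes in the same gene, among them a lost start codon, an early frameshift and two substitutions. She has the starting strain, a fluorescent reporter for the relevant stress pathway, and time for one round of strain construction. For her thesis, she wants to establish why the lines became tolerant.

**Question 1. Which strains should she build, and why?**

She should recreate several observed alleles, including a substitution and an apparent null such as the start loss. Each exact nucleotide change goes into the starting strain at the gene's own locus, with the rest of the gene and its regulatory DNA untouched. Any marker must also go into the wild-type control.

Spending her only round on a deletion would assume that these mutations abolish all function. They might leave residual or altered activity, although that explanation would need its own test. A deletion can even lower tolerance when the evolved alleles raise it, making a correct candidate look wrong.

**Question 2. Suppose she borrows a deletion that activates the reporter just as her evolved lines do. What must she still measure?**

She must measure growth under the original stress. Strains can agree on a reporter, and on related stresses, yet go opposite ways in the selecting condition. She should spot tenfold dilutions of the starting strain, recreated mutants, evolved clones and deletion side by side on the exact selecting medium and on unstressed medium.

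An allele is sufficient if it reproduces its evolved clone's growth, even if the deletion is sensitive. It is equivalent to deletion only if those two also match under selection. Such matches are common, and too little is known to say how frequent the exceptions are.

**Question 3. How can she check her conclusion independently?**

She should backcross an evolved clone and dissect tetrads, where two tolerant spores out of four point to one locus. She then sequences tolerant and sensitive pools of roughly twenty spore clones apiece. Causal and tightly linked variants should approach 100% and 0% respectively, while unlinked passengers sit near 50%. She should also score the heterozygous diploid, without treating recessiveness as proof of a null. If her recreated alleles give only partial tolerance, this cross can locate the other contributors.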